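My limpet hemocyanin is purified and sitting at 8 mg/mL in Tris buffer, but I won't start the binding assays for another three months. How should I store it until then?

Keep it sterile at 4 °C, at its present concentration. Hemocyanin generally keeps well for three months that way, whereas freezing can aggregate it or break up the large assemblies, changing its avidity in binding assays.

- Check that the buffer is about pH 7.4 when cold, since Tris rises by roughly 0.6 units between room temperature and the fridge, and alkaline pH encourages dissociation.
- Include about 150 mM NaCl, 5 mM CaCl2 and 5 mM MgCl2 to keep it assembled. Avoid EDTA, which strips these cations, and phosphate, which precipitates calcium. If you deliberately purified subunits, keep their existing buffer.
- Pass it through a low-binding 0.22 µm filter, testing recovery on a small portion first.
- Divide it into sterile polypropylene screw-cap tubes, one per experiment, and store them in the dark, away from the back wall where they might freeze.
- Add 0.02% sodium azide only if you can't keep it sterile. Azide binds the copper site, inhibits HRP and harms cells, so dialyse it out before use, and skip it entirely if you're measuring oxygen binding.

If the delay could stretch well beyond six months, or the prep is irreplaceable, freeze part as a backup. Add 10% sucrose or trehalose, snap-freeze small aliquots and keep them at −80 °C, thawing each only once. Test one aliquot before committing the rest. Storage in 50% glycerol at −20 °C also avoids ice damage, but usually means a buffer exchange afterwards.

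Before putting it away, record an absorbance spectrum and a native agarose gel or size-exclusion trace on a column suited to megadalton proteins. When you're ready to start, spin an aliquot at 10,000 g for ten minutes, remeasure the concentration and repeat those checks. A steady ratio of absorbance at 345 nm to 280 nm in an aerated sample indicates intact copper sites. Blue opalescence is normal, but set aside any tube with flakes or increasing cloudiness.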